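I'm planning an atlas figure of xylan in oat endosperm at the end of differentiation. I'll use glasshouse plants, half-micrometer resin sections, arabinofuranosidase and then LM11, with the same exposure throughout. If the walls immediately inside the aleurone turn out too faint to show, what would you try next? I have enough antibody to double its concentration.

Before spending it, consider that you are looking for one site on a polymer whose attachments can vary from cell to cell. Where attachments occupy that site, plenty of material gives little signal. The bacterial glycolipid lipoarabinomannan offers a precedent, since antibodies pick up the purified molecule at lower concentrations after base treatment, probably because obstructing esters are gone.

Xylan carries esters too, and your digest leaves its acetyl groups in place. Extra antibody cannot detach them, so your atlas could show an empty band where xylan exists.

Go to NaOH next. In oat at this stage, it produces strong labeling in the three to four subaleurone layers that arabinofuranosidase leaves nearly blank, probably by taking off those acetyl groups. Soak sections in 2 M urea for 30 minutes, wash in PBS, and try 0.1 M NaOH for 30–60 minutes at room temperature. Wash until neutral before blocking. Vary strength and time, and make your figure with the gentlest treatment that gives plateau labeling on intact sections.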